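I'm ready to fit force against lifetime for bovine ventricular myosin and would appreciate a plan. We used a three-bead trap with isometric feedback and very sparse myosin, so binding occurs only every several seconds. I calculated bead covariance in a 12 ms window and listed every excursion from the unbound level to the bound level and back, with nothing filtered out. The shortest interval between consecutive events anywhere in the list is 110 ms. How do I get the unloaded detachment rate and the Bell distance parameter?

You can treat your listed events as separate attachments and use the standard analysis.

With feedback, covariance sometimes rises for under about 5 ms while myosin is still bound, producing false detachments. The remedy is to merge across gaps that are both shorter than two windows and lack a return of motor-bead force to baseline. For you, that limit would be 24 ms. Your unfiltered list has no gap below 110 ms, so these spikes have not divided your events and there is nothing to merge.

1. Confirm the detection levels by fitting a pair of Gaussians to the covariance from each recording of about 30 seconds. Your window should be the shortest that separates them, and each event should run from the unbound mean to the bound mean and back.

2. Set the precise attachment and detachment times where covariance crosses the threshold that best separates the two distributions.

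3. Exclude events briefer than your 24 ms dead time.

4. For each remaining event, average the force on the motor bead, whose trap is steered, from 2 ms after binding until 2 ms before release.

5. Subtract the baseline measured after that release. Try a 4 ms delay, but check that force has relaxed by then on your instrument.

6. Model the rate as k(F) = k0 × exp(−Fd/kBT). Here F is positive for resisting load, k0 is the unloaded rate, d is the distance parameter, and kBT is about 4.1 pN·nm at room temperature.

7. Find k0 and d by maximizing the sum of ln k(F) − k(F) × (t − 0.024) over all events, with each duration t in seconds. The subtraction accounts for the dead time.

Finally, view the event boundaries over the force traces, and state in your methods that no events required merging.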